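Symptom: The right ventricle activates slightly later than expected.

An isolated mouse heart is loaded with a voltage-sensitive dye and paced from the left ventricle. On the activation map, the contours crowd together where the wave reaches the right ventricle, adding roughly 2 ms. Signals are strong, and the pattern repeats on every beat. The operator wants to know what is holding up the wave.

Possible cause: The wave may not be held up at all. Upstrokes over the thin right wall often end in a slow second phase, probably light from the septum. This raises their total amplitude, so software that marks the 50% crossing reads about 2 ms late.

Check: View barely filtered traces recorded with a fast dye at a high rate, such as 10 kHz. Mark the sites that rise sharply and then creep upward. Suspect artifact if they cover the late area.

Remedy: Redefine activation at all sites as the Savitzky–Golay derivative maximum, using the shortest stable window, and verify that it lies on the first, fast phase. Map the difference between the two timings and recompute delays and velocities. About half the error will remain, so a residual 1 ms proves nothing.

Confirmation: Compare against the steepest downstroke of unipolar electrograms. Without them, report both timings and leave the lag unattributed. The error sizes are thinly documented and may vary between rigs, so never subtract them as an offset.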